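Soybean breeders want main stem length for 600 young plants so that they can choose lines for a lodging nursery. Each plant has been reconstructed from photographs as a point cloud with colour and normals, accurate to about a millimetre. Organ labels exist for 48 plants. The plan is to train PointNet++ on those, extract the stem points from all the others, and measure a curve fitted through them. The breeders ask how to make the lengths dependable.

These clouds arise when cameras locate patches of plant surface. Each point receives a position with a small error, a colour from the images, and a normal estimated from its neighbours. All three carry clues to organ identity.

A few dozen plants supply many points but few stem layouts. A network can therefore fit the labels by remembering where those stems lie. On new plants it then misses stem sections, and the fitted curves end early or wander. Dependable lengths require fixing this first.

Adding a millimetre of noise imitates rescanning the same plants, which leaves every layout recognisable. To make position hard to memorise, displacements must be an appreciable fraction of the plant, even though that destroys organ shapes. Colour and normals can still identify organs if they are preserved. This mechanism is plausible but untested, and it suggests the following procedure.

1. Divide the labelled plants into training, validation and test sets.
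2. Record each height H, divide the coordinates by H, and compute normals.
3. At every training load, replace each coordinate x with x + σz, where z is a fresh, independent standard normal draw. Disable clipping. Preserve colours, normals and labels, and add no noise during evaluation.
4. Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, however bad the clouds look.
5. Average validation stem F1 over several seeds, because the class average understates the change. Extend upwards if it is still rising, choose within the plateau, and check that held-out loss no longer climbs.
6. Segment the clean test clouds, fit the curves, and multiply their lengths by H. Check stem F1 and compare with manual lengths before processing the rest.

Against a badly overfitted baseline, expect up to roughly 15 points of stem F1. Early stopping, other augmentations or more labels may shrink that gain, and only the last step shows how much the lengths benefit.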